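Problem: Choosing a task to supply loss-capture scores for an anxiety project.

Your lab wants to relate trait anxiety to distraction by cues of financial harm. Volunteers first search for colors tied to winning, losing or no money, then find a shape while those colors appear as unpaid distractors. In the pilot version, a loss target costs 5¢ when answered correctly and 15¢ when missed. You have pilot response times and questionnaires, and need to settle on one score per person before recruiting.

Diagnosis: Subtract the expected payoff for a miss from that for a correct answer. Your loss color gives −5 − (−15) = +10¢. Finding it pays, so a correlation with anxiety could reflect sensitivity to relative reward.

Fix: Collect the scores with new training.

1. Score errors and timeouts as zero for every color. Correct loss responses cost 10¢ with probability 0.8 and otherwise earn 10¢. Reverse this for gain, and pay nothing for neutral. Say only that money can be won or lost. Most people keep responding, although skipping would pay better.
2. Always present the color with the fewest correct responses so far, breaking ties randomly. Otherwise, fewer learning opportunities could weaken loss capture.
3. Afterward, ask why money was won or lost, count any mention of color as awareness, and test awareness against distractor condition for an interaction. Deliberate withholding predicts loss capture especially among aware people.

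Score loss-distractor response time minus trained-neutral response time, and confirm gain capture. The loss effect may be near zero, so check its reliability before correlating it with anxiety.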